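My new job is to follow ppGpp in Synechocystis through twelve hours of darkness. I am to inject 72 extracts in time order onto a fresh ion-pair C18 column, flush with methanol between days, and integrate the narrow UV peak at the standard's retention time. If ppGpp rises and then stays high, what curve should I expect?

Time in the dark and column use will increase together. Anything that samples leave behind in an instrument can gradually change its response, and that drift then looks like kinetics.

E. coli extracts can split the ppGpp peak within 30–50 injections, on columns otherwise good for 250, probably by depositing divalent metals. Methanol would remove those poorly. If my extracts do likewise, I will miss the flat component, and a true plateau will look like recovery.

I will shuffle the order and check a ppGpp standard every ten runs to find out. After confirming the column's pH limit, I will also wash every 20–25 injections with 50 mM EDTA, pH 8.0, rinsing with 5% acetonitrile on either side and reloading the ion-pair reagent. If extracts spiked at realistic levels still give no measurable peak, I will move ppGpp and pppGpp to anion exchange.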